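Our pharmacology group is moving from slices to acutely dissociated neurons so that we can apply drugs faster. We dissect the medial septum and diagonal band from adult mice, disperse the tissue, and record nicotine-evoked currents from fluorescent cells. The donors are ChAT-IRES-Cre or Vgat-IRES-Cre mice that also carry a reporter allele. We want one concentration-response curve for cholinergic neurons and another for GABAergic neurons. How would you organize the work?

A neuron in your dish glows because it, or a precursor, made Cre at some point in the mouse's life. The mark persists whatever the cell later becomes. In the basal forebrain, a Vgat cross can mark anywhere from over half to nearly all cholinergic neurons, so your two curves could partly describe the same population.

I would change the Vgat donors first. Take adults without the reporter allele, deliver about 30 nl of a DIO fluorophore AAV to the target nucleus, and harvest four weeks later. This captures only adult Cre activity and leaves nearly all cholinergic cells unmarked. Check in a pilot that enough labeled cells survive dissociation, and that injected Cre-negative littermates stay unlabeled.

Your ChAT donors are probably fine, as breeding and injection normally give similarly high specificity. Other groups' experience is uneven, though, and occasional animals misexpress. Save tissue from each donor and discard those with conspicuous off-target fluorescence. For either labeling route, validate in intact sections of the area you dissect: at least 95 of every 100 fluorescent cells should stain for ChAT. Validate the GABAergic label with Vgat in situ hybridization.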